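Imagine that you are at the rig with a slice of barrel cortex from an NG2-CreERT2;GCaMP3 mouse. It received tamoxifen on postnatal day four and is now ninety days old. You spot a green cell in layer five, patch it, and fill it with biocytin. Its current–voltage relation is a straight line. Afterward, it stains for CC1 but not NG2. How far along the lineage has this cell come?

Many of you will say that it is myelinating, since it has had three months. But precursors keep producing new oligodendrocytes in adults, and these are linear and CC1+/NG2− before they wrap anything. Now remember why you chose this cell. You could see it. GCaMP3 dims as oligodendrocytes mature, so your best bet is a differentiating cell without myelin basic protein, or MBP. Call it putatively premyelinating, and report how you selected it.

To test that bet, stain for MBP with 1% Triton and four nights in primary antibody. Check that neighboring myelin stains at the same depth. Then follow the branches in confocal planes about 0.3 µm apart, because projections create false overlap. Ramified, negative branches confirm your call, while continuity with MBP+ sheaths overturns it.

Our knowledge of this dimming is qualitative and limited to this reporter, so look for the missing cells yourself. Apply anti-GFP to fixed sections and see whether myelinating cells appear that you could not see before.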